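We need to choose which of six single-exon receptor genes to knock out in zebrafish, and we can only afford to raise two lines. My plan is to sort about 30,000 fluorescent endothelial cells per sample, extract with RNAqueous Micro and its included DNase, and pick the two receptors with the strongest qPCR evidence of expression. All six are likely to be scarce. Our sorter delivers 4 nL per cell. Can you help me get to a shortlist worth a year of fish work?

Your shortlist depends on removing genomic DNA, because it matches these receptors' cDNA and can make a silent gene look expressed.

1. Switch to RNeasy Plus Micro. With small samples, its gDNA Eliminator column alone generally removes nearly all DNA. RNAqueous Micro's bundled DNase can leave more, and even a second digest may not clear it. Yields should be similar. The evidence is thin and comes from whole embryos, so confirm it on your cells.

2. Sort straight into lysis buffer, keeping the sorted volume no greater than the buffer volume. Maximum cells = buffer volume / volume per cell, so 350 µL accepts 87,500 of yours.

3. Make about five pilot extractions with the eliminator column and five without, at 30,000 cells each. Split every eluate and treat half with a heat-labile double-strand-specific DNase such as Heat&Run, which needs no cleanup.

4. Run qPCR on 2 ng of each RNA without reverse transcription, including no-template controls. Target an ordinary reference gene, with primers that amplify genomic DNA, and a multicopy repeat. The repeat matters because it detects residue when the gene reads blank. Within each assay, the fraction remaining is about 2^(Cq untreated − Cq treated), so a seven-cycle delay means roughly 1% remains.

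5. If only the repeat amplifies, and weakly, further digestion is optional. If the gene amplifies too, add the digest and retest. Should you keep RNAqueous, plan on that digest and still check afterward.

6. Check yield and integrity by high-sensitivity capillary electrophoresis, aiming for a score of at least 8. That mostly reflects ribosomal RNA, so also assay both ends of one transcript in oligo-dT-primed cDNA. Look for Cq(5′) − Cq(3′) of about one cycle or less, depending on the assay.

7. Now rank the receptors, allowing for primer efficiency and counting only signals well above their matched controls without reverse transcriptase. Repeat the pilot if you change tissue or collect more cells, since the column can saturate.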